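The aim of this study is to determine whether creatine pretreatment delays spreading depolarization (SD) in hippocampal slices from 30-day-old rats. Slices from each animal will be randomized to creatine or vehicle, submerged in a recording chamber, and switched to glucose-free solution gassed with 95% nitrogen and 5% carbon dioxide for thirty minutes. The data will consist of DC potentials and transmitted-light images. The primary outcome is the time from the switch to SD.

SD arises in these recordings because loss of oxygen and glucose depletes ATP, the sodium pump fails, and ion gradients collapse. Submerged rat slices readily depolarize under these conditions.

A shortage of events would be a concern if we were waiting for spontaneous SD in oxygenated, magnesium-free solution with 5 mM potassium. There, submerged rat tissue mainly produces seizure-like activity, and a different species or chamber would be needed. Because our stimulus is oxygen–glucose deprivation, that limitation does not apply, and we will retain the preparation and use a standard latency analysis.

An assessor blind to treatment will mark the onset of the abrupt negative DC shift and confirm an accompanying optical wave. The perfusion line's delay will be subtracted from each latency. Any slice without SD at the end of exposure will be censored at that time, since discarding it could hide protection.

We will plot Kaplan–Meier curves and compare treatments with a Cox model stratified by rat, checking proportional hazards. We will report median latencies and the hazard ratio with its 95% confidence interval.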